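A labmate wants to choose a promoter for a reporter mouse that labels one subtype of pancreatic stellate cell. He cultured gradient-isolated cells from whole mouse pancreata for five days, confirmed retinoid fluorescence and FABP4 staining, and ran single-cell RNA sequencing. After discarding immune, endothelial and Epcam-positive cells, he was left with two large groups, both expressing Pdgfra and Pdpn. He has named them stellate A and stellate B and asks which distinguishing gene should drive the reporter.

Most people would rank the genes that differ between A and B and take the most specific. That could produce a mouse whose reporter labels the surface of the pancreas. Mesothelial cells from that surface can accompany stellate cells through the gradient and make up something like a third of the yield. They express Fabp4, Pdgfra and Pdpn, many seem to register as retinoid-positive, and his filters would leave them in place.

The decisive step is to establish what each group is before naming subtypes.

1. Plot Msln, Upk1b, Dpt and Ly6a across the clusters. Label those with Msln and Upk1b but no Dpt as mesothelial. Krt19 would not make them ductal, because mesothelium expresses it too.
2. Remove any such clusters, select variable genes afresh and recluster the fibroblasts. Choose candidate promoters only from divisions found at this stage, and check that they are silent in the removed cells.
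3. Examine another day-five culture, since proportions can shift with time. Co-stain for the fibroblast marker SCA1 and the mesothelial marker GPM6A, and express each as a share of all nucleated cells. Run qPCR for the four genes above. Evidence on the typical fraction is sparse, and staining may give a lower figure than sequencing.
4. Where mesothelium is appreciable, purify cells for candidate validation with a retinoid-positive, F4/80-negative, SCA1-positive gate, preferably also excluding CD31 and CD45. Do not select on LY6C or DPP4, which would keep only some of the subsets he wants to explore.
5. Stain and run qPCR again, looking for a sharp loss of Msln and Upk1b with Dpt preserved. No cutoff has been validated, but he can start with at least 90% SCA1-positive and under 5% GPM6A-positive cells.
6. Compare Acta2 with that of unsorted cultures, so that activation caused by sorting is not mistaken for a subtype trait.

He should commission the mouse only if a candidate still distinguishes one fibroblast subset from another.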